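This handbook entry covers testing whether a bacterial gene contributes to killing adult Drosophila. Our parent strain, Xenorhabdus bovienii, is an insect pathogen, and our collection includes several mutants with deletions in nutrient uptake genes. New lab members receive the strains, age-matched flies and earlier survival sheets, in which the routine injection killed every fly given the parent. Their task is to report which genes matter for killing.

Most people first choose one small, reliably lethal dose. However, even a few dozen cells can overwhelm flies and mask mild defects while severe ones still show.

1. Dilute the parent threefold at a time until mortality is about 90–95%, because the threshold varies between systems.
2. Test all strains concurrently there and threefold higher, since subtle defects may appear only at the lower dose.
3. Plate every inoculum, because a shortfall imitates attenuation.
4. Follow over 50 flies per group for about four days to catch delayed deaths.
5. Run log-rank comparisons separately by dose before dismissing any gene, because pooling can obscure differences.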